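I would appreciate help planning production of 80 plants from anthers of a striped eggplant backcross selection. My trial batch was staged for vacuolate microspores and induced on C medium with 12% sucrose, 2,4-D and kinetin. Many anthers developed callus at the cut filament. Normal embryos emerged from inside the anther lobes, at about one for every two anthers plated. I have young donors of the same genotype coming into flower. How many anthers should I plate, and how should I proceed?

Stay with C medium and scale up. A different induction medium is worth testing when correctly staged anthers give callus without embryos, because extra plating then achieves little. Your genotype already gives a normal embryo for every two anthers, so that concern does not apply. The callus at the filament is somatic tissue and should be left out of your counts.

Allow for losing somewhat more than half of the embryos before plants are acclimatised. For 80 plants, aim for about 200 normal embryos. Divide that target by your yield of 0.5 embryos per anther, which gives 400 anthers. Revise the survival allowance once your first plants are in pots.

Confirm the right anther length on the new donors by microscopy, and repeat the induction and subculture conditions that worked. Check the regenerants by flow cytometry and with markers that are heterozygous in the donor. The markers distinguish spontaneously doubled haploids, which should retain under about 5% heterozygosity, from diploids that grew out of somatic tissue.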